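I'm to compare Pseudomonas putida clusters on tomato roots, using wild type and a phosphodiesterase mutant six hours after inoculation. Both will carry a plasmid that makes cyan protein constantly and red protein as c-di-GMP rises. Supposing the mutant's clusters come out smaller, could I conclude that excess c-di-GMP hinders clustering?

My readout is manufactured by the cells whose behaviour I'm scoring, and measuring something alive can change it. Chilled plants given frequent fluorescence-measuring flashes can decline as though the cold had injured them.

Here the mutant should make the most red protein, so identical plasmids won't mean identical treatment. In squid, such a sensor can loosen the aggregates of high-c-di-GMP Vibrio despite working in culture, possibly through heavy expression. For roots that is only a suspicion, but I could be blaming the messenger for the sensor's doing.

So I couldn't conclude it yet. I'll inoculate separate seedlings at matched doses with strains carrying only constitutive GFP, and take all sizes from those. Then I'll compare area, number and compactness between versions, mutant first. Wherever they disagree, I'll trust neither the sensor version's sizes nor its c-di-GMP readings on roots.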